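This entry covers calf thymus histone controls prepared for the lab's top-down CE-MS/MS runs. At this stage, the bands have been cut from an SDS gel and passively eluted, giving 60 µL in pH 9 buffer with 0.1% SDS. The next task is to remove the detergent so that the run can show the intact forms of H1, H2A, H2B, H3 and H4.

1. Mix in 20 µL of 100% (w/v) trichloroacetic acid, because 25% retains H1. Precipitating this basic eluate with acetone, even briefly on ice, risks missing H1 and creating +98 Da satellites.
2. Ice for 30 minutes, then spin cold at 10,000 × g for 10 minutes to collect the protein.
3. Wash twice with 500 µL of ice-cold acetone, respinning each time. The pellet's acidity should limit side reactions.
4. Air-dry, dissolve in water and vacuum-dry, so that acetone is gone before any basic buffer is added.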